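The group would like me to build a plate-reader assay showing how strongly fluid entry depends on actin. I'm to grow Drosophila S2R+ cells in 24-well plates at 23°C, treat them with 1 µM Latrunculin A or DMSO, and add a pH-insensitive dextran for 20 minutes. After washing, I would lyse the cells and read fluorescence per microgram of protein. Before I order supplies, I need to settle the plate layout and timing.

A lysate tells me how much dextran stayed, which is entry minus exit. Untreated S2R+ cells can lose around 40% of a preloaded signal in 5 minutes, and latrunculin inhibits that loss as well as entry. At 20 minutes, retention could hide an entry defect of more than half. The most useful thing I can add is a 1-minute pulse.

First, I'll assign replicate drug and DMSO wells to each pulse length, using separate plates so that I can stop the short one accurately. Total exposure will be 30 minutes: 29 of pretreatment plus 1 with dextran, or 10 plus 20. Dextran goes in at 2 mg/mL, with drug or DMSO still present.

Next, I'll stop with ice-cold washes, lyse, and normalize to protein. Matching wells given dextran on ice will supply the background. I need to confirm that the 1-minute control signal stands clearly above it on our reader.

Then I'll subtract background and divide drug by DMSO at each time. The short pulse isn't guaranteed to be free of efflux, but it allows much less time for it. The long pulse stays in the layout because some effects emerge late. Jasplakinolide, for instance, barely changes early uptake in these cells but lowers later accumulation.

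If an early deficit shrinks by 20 minutes, I'll load another plate for 2 hours without drug, wash, and chase in dextran-free drug or DMSO medium for 0, 5, 10 and 20 minutes. After washing again, I'll lyse and calculate the fraction remaining. That tests for slower exit, though it may not give the rate for freshly internalized fluid. Nor can I credit exit with all the catch-up, since the long pulse starts after less pretreatment.

I'll order enough for both pulses and the chase, and use the 1-minute ratio as our measure of entry.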